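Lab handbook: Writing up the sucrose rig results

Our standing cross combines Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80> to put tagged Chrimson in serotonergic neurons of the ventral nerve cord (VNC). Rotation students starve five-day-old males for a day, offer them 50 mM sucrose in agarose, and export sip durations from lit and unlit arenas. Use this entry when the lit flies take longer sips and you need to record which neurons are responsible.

The usual write-up credits the VNC, overlooking brain cells this cross can also label.

1. Co-stain several brains for the tag and serotonin. Count lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells, because expression can persist there.
2. Attribute longer sips to VNC, SEL and PLP neurons together until they are tested separately. The SEL cells appear sugar-responsive, though only by position, and could affect feeding.
3. Credit the VNC only if the effect survives verified removal of brain expression, since light otherwise activates all three groups.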